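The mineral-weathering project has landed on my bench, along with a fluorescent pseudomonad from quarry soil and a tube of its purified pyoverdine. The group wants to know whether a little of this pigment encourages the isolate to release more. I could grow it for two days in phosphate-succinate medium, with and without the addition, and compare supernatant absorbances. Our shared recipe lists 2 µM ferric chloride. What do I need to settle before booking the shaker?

Above all, I need a control that grows well while making almost no pigment. In Pseudomonas putida GB-1 in this medium at neutral pH, 2 µM FeCl3 switches synthesis on, while fresh 2 µM FeSO4 holds it negligible for two days. Cultures given 10 µM of their own pyoverdine exceed the ferrous control yet fall short of the ferric one. My isolate is a different system, but I should assume our recipe could hide a stimulation.

1. I'll soak the glassware in acid for at least two days and rinse it 6–7 times with ultrapure water.
2. Each liter of medium needs 6 g K2HPO4, 3 g KH2PO4, 1 g (NH4)2SO4, 0.2 g MgSO4·7H2O and 4 g succinic acid, brought to pH 7.
3. To choose the baseline, I'll prepare triplicates without pyoverdine, containing no iron, 2 µM FeCl3 or 2 µM fresh, 0.2 µm-filtered FeSO4·7H2O. Iron goes in last as a precaution against precipitation.
4. I'll suspend a loopful of cells in 1 mL of medium, transfer 10 µL into each 5 mL culture, and shake at 150 rpm and room temperature for two days.
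5. I'll record OD600, spin at 13,000 g for 5 minutes, and read supernatant A400. I want the salt giving good growth and negligible pigment. If both fail, I'll remake the stocks and titrate iron to the lowest dose that represses synthesis.
6. For the induction run, I'll grow and harvest the same way with both salts, adding 0, 1, 3 or 10 µM pyoverdine before the iron.
7. Dividing A400 by 0.019 gives micromolar pigment in a 1 cm cuvette, and subtracting my addition gives what the cells made.

I expect step 5 to favor ferrous sulfate. On that result, I'll measure every dose against the zero-dose cultures in fresh 2 µM FeSO4, so I'm booking two consecutive two-day shaker slots.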